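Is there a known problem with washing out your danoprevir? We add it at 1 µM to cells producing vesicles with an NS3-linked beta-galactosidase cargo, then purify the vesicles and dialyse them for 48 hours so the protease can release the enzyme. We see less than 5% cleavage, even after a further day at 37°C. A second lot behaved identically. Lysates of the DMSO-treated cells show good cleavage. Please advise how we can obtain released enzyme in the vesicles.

Danoprevir can linger, but washout may not help, and a faulty lot is unlikely. NS3 fusions can stop cleaving in isolated vesicles even without drug, for unclear reasons, so treat cleavage as fixed at isolation.

Produce without danoprevir, purify cold and skip the dialysis and warming. Cleavage appears slow enough for some intact fusion to reach forming vesicles and release cargo inside.

To check this for beta-galactosidase, blot vesicles from your DMSO-treated cells beside 1 µM and unanchored controls. Compare free enzyme per particle, and confirm that it resists proteinase K unless detergent is added.

If loading is poor, try 10, 30 and 100 nM against drug-free production, though these may not help. Before trying washout (several 37°C washes with 1% BSA, then size exclusion), lyse fresh and dialysed vesicles in 0.1% Triton X-100 with DTT, dilute extensively, incubate overnight at 37°C and blot. Further cleavage shows that the protease remains functional.

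Otherwise, change the linker or use a C-terminally cleaving DnaB mini-intein, which may load more free enzyme.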